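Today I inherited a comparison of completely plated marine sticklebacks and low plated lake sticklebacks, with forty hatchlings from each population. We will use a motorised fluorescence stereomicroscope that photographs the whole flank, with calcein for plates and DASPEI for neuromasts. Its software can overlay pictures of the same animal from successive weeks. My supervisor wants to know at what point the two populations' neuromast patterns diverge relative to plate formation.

The overlays tempt me to give every animal both dyes weekly. Calcein should tolerate that for about two months, but DASPEI is said to label sticklebacks unreliably when repeated. Missing new neuromasts could make marine fish resemble lake fish for too long. Also, a plate's original neuromast normally disappears from view, so failed staining would look believable. A different microscope cannot fix that. Each fish therefore gets DASPEI once at most.

1. I will split each population into eight fish to follow and thirty-two to sample, four per week.
2. The followed fish will live individually from a week after hatching. Their weekly routine is 10 minutes in 0.2% calcein, two washes and photography under light anaesthesia, without DASPEI. These get the overlays.
3. Sampled fish will receive calcein, then 15 minutes in 0.025% DASPEI one or two days afterwards. Once rinsed and photographed, they leave the experiment. The pairing works with FITC and Texas Red filters on a compound microscope, so I must check our stereomicroscope before considering other dyes.
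4. I will cover 6–7 mm hatchlings through to finished plating, adjusting dates from the followed fish. I will note lengths but rank by plate count within each population, as size at onset varies.
5. Every segment gets a plate score, with slivers included, and a neuromast score of absent, midline only or off midline. I will locate the midline by the plate ridge or adjacent neuromasts, since the horizontal myoseptum lies below it near the pectoral fin.
6. I will cross-tabulate the scores by population, expecting off-midline neuromasts in most plated posterior marine segments and few unplated ones. Posterior lake neuromasts should generally stay in line.

This reconstructs a sequence across animals without establishing causation. Reports on restaining are sparse and conflicting, so to check locally I would run extra fish through all eight stainings alongside stage-matched siblings receiving their first.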